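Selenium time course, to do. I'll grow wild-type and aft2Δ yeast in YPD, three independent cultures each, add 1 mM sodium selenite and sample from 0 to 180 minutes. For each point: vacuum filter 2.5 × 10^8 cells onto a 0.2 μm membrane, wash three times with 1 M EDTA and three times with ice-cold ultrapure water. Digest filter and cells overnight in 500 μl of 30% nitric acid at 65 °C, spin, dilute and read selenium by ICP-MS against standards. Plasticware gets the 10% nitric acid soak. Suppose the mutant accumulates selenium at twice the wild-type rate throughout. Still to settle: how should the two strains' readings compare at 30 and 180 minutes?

If I ended up with the wrong ratio despite good standards and agreeing cultures, what would have happened? The likeliest route is selenium signal added equally to both strains, pulling the ratio towards one. It would matter most at 30 minutes, when the cells hold least. To turn a ratio of 2 into 1.5, that background would have to equal the wild type's whole uptake.

My 2.5 × 10^8 cells occupy roughly 10 µl. Even if they reached only a tenth of the external concentration, they would contain about 1 nmol, or 80 ng, giving around 8 µg/l in a final 10 ml. Yeast reduces selenite and retains the products, so I expect more than that. Yeast has no selenium requirement, YPD and clean reagents supply only traces, and argon-based interference is normally well below this level with a suitable isotope or collision cell. Those backgrounds would also show in my zero-time sample.

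What a sample taken before dosing cannot see is treatment medium left on the filter. Roughly 20 µl would hold 20 nmol, which would matter without washing. But selenite is very soluble, and six washes, each removing even 80–90%, would leave about a picomole or less. EDTA does not chelate selenite, but the rinsing does the job. Some could adhere to cell walls, though it is unlikely to rival half an hour of uptake at 1 mM.

I could also lose selenium if the reduced, elemental form survived digestion and was spun out. Overnight hot nitric acid should oxidise such small, finely divided deposits, and a similar fractional loss in both strains would cancel anyway.

I expect aft2Δ to read about twice the wild type at both 30 and 180 minutes, with a larger absolute gap at 180. Subtracting the zero-time value should be a small correction, and the plan can go ahead.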